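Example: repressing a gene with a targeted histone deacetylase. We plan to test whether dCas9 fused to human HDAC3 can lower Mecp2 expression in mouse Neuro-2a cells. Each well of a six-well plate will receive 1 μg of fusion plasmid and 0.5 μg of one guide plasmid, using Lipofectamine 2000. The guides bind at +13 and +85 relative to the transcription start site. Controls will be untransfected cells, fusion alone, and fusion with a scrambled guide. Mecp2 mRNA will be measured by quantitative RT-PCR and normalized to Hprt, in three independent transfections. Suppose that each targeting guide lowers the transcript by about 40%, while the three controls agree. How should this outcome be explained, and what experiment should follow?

I first want to compare the positions with the size of the protein. dCas9 is about 160 kDa, HDAC3 adds about 50 kDa, and the bound complex covers roughly 25–30 base pairs. At +13 it overlaps the DNA needed for initiation, which extends to around +30. At +85 it sits in the path of early elongation, where it can stall polymerase, especially if the guide pairs with the nontemplate strand.

Would occupancy be sufficient? Transfected cells probably make thousands of complexes or more, against only a few Mecp2 copies. Bound dCas9 can remain for tens of minutes to hours, whereas initiation occurs perhaps every few minutes to tens of minutes, so one binding event could obstruct several rounds.

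If roughly 70% of cells are transfected, a 40% overall fall requires about 60% repression in each. That is within reach of dCas9 alone at such positions. None of the three controls places a protein there, so their agreement cannot separate obstruction from deacetylation.

I would report guide-dependent repression, with physical obstruction a sufficient explanation and any HDAC3 contribution unproven. Next I would compare dCas9 alone, the active fusion and a catalytically inactive fusion, such as HDAC3 Y298F, using the same guides at matched expression. Equal repression would indicate obstruction. Extra repression by the active fusion, accompanied by greater loss of local H3K27 acetylation, would support catalysis. Guides a few hundred bases upstream would help too, but acetylation loss alone would not settle it, because it can follow reduced transcription.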